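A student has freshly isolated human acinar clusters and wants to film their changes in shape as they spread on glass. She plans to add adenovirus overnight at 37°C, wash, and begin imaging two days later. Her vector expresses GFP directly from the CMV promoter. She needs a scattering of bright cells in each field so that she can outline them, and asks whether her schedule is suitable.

**1. When does warm infection compromise acinar labelling?**

It does so when the label depends on Amylase-Cre. That promoter fades at 37°C during delivery, so those cells are transduced overnight at 4°C and then rewarmed.

**2. Does that apply to her vector?**

It does not. CMV is a constitutive promoter, and it keeps driving GFP as the cells lose amylase expression.

**3. What should she do?**

She should infect at 37°C as planned, wash, and film the bright cells. Her outlines need only fluorescence, which the ordinary schedule provides.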